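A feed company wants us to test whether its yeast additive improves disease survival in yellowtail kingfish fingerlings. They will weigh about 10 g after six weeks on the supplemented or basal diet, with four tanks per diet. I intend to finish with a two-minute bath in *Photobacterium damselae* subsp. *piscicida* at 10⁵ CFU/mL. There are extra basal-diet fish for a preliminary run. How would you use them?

The usual approach is to bathe the spares and raise the concentration until enough die. Its flaw is that the bottleneck is entry through skin and mucus. In intact fingerlings, a two-minute bath causes some losses, but survival is relatively high and shows no consistent dose response from 10⁴ through 10⁷ CFU/mL. Your additive would have little room to show a benefit.

Get ethical approval to anesthetize each fish and make one 1–2 mm tail cut with a scalpel before its two minutes in the bath. Deaths then increase with dose and are high at the strongest concentrations. Use your unvaccinated, basal-diet spares to titrate that procedure. If wounding is refused, use intraperitoneal injection and titrate that, since low doses can give poor agreement among tanks and a high dose can overwhelm protection.

Tell the company that either route bypasses the skin and can miss a benefit acting there. Then cut both diet groups identically and challenge them at the concentration your titration supports.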